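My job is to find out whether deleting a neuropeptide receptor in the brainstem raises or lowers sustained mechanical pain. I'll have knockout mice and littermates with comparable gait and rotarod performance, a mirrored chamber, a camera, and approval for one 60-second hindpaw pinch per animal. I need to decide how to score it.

A motor deficit is the standard worry with a knockout, but these animals move as well as their littermates.

The harder matter is that the effect could go either way, and all of the mouse's reactions must fit into the same minute. Under that constraint, any one behavior can become rarer because the animal is less bothered, or because something more urgent has replaced it.

The conventional choice would be licking. Yet strongly responding mice shake the clipped paw, which probably leaves less chance to lick it. I can't know whether this deletion will do that, but if it does, I would report increased pain as relief.

I'll therefore make shaking time a main outcome alongside licking, and keep filming after release, when sensitized mice go on licking and controls soon stop. I'll record a baseline, the pinch and five further minutes, confirming in pilots that controls recover within that time. For each period I'll report seconds and bouts of both behaviors, and read them together.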